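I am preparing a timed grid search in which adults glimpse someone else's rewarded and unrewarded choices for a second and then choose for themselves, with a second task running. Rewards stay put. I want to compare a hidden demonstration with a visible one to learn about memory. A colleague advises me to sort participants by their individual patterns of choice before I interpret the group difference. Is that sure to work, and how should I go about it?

Yes, it will reveal the people who habitually copy the whole demonstration, and you need to know about them. When the demonstration is hidden, about one adult in seven does this, repeating the failures along with the successes. Few do so when it is visible. Without sorting, you will see more repeated misses on average and be tempted to say that everyone forgets a little. In fact, much of the increase comes from people who reproduce every location. A short practice session and clearer instructions will not eliminate the habit.

Here is the procedure.

1. Give the hidden and visible groups identical timing and instructions.

2. Use every possible number of hits, from none to all, equally often.

3. Keep two error counts for each person, one for demonstrated hits they omit and one for demonstrated misses they repeat. Expect hiding to raise the second and leave the first about as low as before.

4. Take only the trials whose demonstration includes a miss. Anyone who reproduces the entire demonstration on at least 50% of them is a habitual copier. This design and threshold expose the subgroup, although they have not been tested against alternatives.

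5. Compare the share of copiers in the two groups.

The sorting will not tell you why they copy. Hiding may make the task feel like a recall test, or copying may be a fallback when both places and outcomes are too much to hold. Removing these people and calling the remainder the memory cost could therefore throw away part of that very cost.

If copiers are scarce in both groups, present averages for each kind of error, and avoid calling the gap forgetting, because people who try to copy everything but do it badly can go uncounted. If they are common in either group, give their results separately alongside the total for everyone.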